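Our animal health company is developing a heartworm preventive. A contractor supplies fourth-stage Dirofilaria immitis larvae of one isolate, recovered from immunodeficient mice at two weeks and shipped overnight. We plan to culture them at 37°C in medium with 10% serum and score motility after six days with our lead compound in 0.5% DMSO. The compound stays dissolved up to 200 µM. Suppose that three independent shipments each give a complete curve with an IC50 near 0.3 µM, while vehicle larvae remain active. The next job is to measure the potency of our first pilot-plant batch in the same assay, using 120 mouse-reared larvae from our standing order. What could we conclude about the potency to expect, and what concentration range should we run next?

Three independent shipments giving complete curves make 0.3 µM a sound starting expectation, provided the result reflects the compound and carries over to the new batch.

Shipping stress or six days in culture could reduce motility, but active vehicle larvae rule out either as the sole cause, and they also clear the DMSO. Precipitation is no concern so far below 200 µM. Serum binding could hide some intrinsic potency, but it should affect both batches equally at the same 10% serum.

Mouse-reared larvae of one isolate might differ in sensitivity from larvae developing in dogs, and motility need not predict protection. That limits claims about field efficacy. However, the next experiment uses the same larval source and endpoint, so it gives no reason to shift the range or extend it toward the solubility limit.

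What does change is the material. The pilot batch could differ in purity, salt form or water content, and an active impurity could conceivably have contributed to the original result. An unusually sensitive shipment could also make a weak batch look normal. Testing the original material alongside it would separate a batch difference from a shipment difference.

The plan is therefore to run 0.03, 0.1, 0.3, 1 and 3 µM under unchanged conditions, with the original batch in parallel as the one precaution. Two batches at five concentrations with ten larvae each use 2 × 5 × 10 = 100 larvae, leaving 120 − 100 = 20 for vehicle. Each group should be divided among replicate wells, and the result reported as the ratio of the two IC50 values with its confidence interval.

The expected IC50 is near 0.3 µM, probably within two- to threefold. Confidence is high that this range will bracket it if the batch meets its chemical specification, although so few larvae are unlikely to resolve small potency differences.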